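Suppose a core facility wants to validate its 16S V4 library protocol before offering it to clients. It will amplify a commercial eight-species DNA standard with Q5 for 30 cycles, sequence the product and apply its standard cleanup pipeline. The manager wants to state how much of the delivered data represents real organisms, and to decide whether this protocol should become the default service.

Start with how a false read arises. A miscopied base gives a near neighbour of a true sequence, and preclustering at 2 nt can remove about nine tenths of such errors in a simple community. An unfinished strand that primes on a related template gives a chimera, which needs separate detection.

If a fraction c of reads is chimeric and the caller misses a fraction m, the delivered chimeric fraction is

cm / [1 − c(1 − m)], or approximately cm.

For UCHIME at 25 or more cycles, m can be about 0.1 to 0.5, so c must be kept small.

Fidelity describes miscopying and does not give you c. In a simple V4 mixture at 30 cycles, Q5 can make half AccuPrime's base errors but roughly eight times its chimeras. The cause of that gap is unsettled.

You must therefore measure c. Amplify the standard with Q5, AccuPrime and KAPA HiFi at 30 and 25 cycles. Obtain c from mothur's seq.error using the reference sequences, then m from the chimeras your caller leaves behind.

Replace Q5 if a candidate clearly lowers c with comparable yield and acceptable denoised errors. Either way, standardise on the fewest cycles that supply enough product.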